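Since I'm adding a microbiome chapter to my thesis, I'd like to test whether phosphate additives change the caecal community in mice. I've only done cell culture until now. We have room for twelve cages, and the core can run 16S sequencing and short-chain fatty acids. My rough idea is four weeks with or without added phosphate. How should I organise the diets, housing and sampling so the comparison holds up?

Use six cages per diet, with two or three mice in each, and treat the cage as your replicate, because cage mates share microbes by eating faeces.

- Order one purified diet in two versions, with about 0.3% phosphorus for controls and 1.2% after adding sodium phosphate. Match calcium and sodium, and include the same fermentable fibre in both, since cellulose alone yields little short-chain fatty acid. Ask for a blend of monobasic and dibasic phosphate that matches the control diet's pH, since monobasic alone also acidifies the food. That may or may not affect the caecum, but check both diets' pH in water slurries before starting.
- Buy mice of one strain, sex and age in one shipment. Females are easier to regroup. Randomise them to cages, feed everyone control diet for two weeks, then randomise cages to diets.
- Intermix the groups on the rack, change gloves between cages, and record body weight and food intake weekly.
- Freeze fresh faeces before the switch and at four weeks, so you can check for existing cage differences.
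- Collect caeca within the same morning window, without fasting, alternating groups. Weigh the contents, split them into two tubes, freeze immediately and store at minus 80. Keep preservative out of the fatty acid tube.
- Have the core process everything together in random order, with extraction blanks and a mock community.

Compare communities by PERMANOVA on cage averages, and fatty acids with cage as a random effect. Ask your animal unit for a practice dissection first, since fatty acid levels change quickly after death.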